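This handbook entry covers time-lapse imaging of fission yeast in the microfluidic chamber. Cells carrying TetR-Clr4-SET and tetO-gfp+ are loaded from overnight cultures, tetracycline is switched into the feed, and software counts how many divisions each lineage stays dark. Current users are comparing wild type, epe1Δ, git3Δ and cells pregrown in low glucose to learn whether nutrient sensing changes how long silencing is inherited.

Two of these cultures lower Epe1 through glucose signaling, which can leave the founder cells poorly silenced before the feed changes. Unlike epe1Δ, git3Δ and low glucose weaken initial tetO-gfp+ silencing despite increasing native boundary spreading. Evidence is sparse, and these precautions have not been validated.

1. Image every culture without tetracycline first, because later frames cannot reveal its starting state.
2. Fix the dark threshold at the 99th percentile of GFP-free cells. Compare whole distributions with silenced wild type and unsilenced cells, since a threshold hides partial expression.
3. Where baselines match, divide final by initial dark fraction. Compare by divisions as well as hours, because slow growth prolongs apparent silencing.
4. Where they differ, record an initial silencing defect with inheritance unresolved. Scaling each curve to start at one does not equalize chromatin.
5. If founders include a distinct dark group, consider sorting it, checking H3K9 methylation by ChIP, and imaging it with and without tetracycline. Restrict conclusions to that subset, because it may be unrepresentative.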